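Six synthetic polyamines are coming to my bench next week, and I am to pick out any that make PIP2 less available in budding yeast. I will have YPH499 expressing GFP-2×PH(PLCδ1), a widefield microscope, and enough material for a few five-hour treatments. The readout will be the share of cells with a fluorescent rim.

Normally I would treat ordinary cells and drop whatever leaves rims intact, but that would discard neomycin, which does reduce labeling after partial PIP2 depletion. My polyamines might behave likewise.

I'll lower PIP2 with myristoylated p110α and run a kinase-dead strain alongside. Raffinose cultures get five hours of 2% galactose plus vehicle, polyamine or 5 mg/mL neomycin. Then I'll compare live-cell rim percentages with each strain's own vehicle.

A response won't prove sequestration, as depleted cells may just be leakier. I'll reject nothing before this test, and put responders through binding and lipid assays.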